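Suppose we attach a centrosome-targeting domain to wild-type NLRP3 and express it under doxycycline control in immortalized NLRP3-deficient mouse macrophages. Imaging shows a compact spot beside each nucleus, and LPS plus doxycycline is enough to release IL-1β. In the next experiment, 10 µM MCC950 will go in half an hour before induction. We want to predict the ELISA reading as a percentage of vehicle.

Predict roughly 100% of vehicle, and add a CY-09 titration at 1.5–6 µM. To see why, let a be the active fraction of NLRP3. If release roughly tracks active protein, then 100 × treated/vehicle ≈ 100 × a(drug)/a(vehicle). MCC950 normally drives this toward zero by holding NACHT closed. Here, the anchor clusters each new molecule and probably loosens that closed state, whatever the sequence or dosing time. Thus a(drug) ≈ a(vehicle). CY-09 acts differently and should still inhibit, because NACHT is still needed. The loosening step is inferred from drug responses and has not been measured.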